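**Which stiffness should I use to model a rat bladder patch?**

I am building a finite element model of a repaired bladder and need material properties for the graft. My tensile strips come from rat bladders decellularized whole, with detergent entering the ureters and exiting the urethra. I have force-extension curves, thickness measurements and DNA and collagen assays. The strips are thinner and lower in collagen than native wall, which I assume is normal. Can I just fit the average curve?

**Best answer**

That fit could build avoidable processing damage into your model. A bladder perfused with only its urethra for outflow distends, and you can expect thinning, about half the collagen gone and heavy glycosaminoglycan loss. It also holds on to two or three times more DNA than one that drains openly.

Prepare new strips from bladders with the apex cut off. After at least 24 hours at −80°C and a room-temperature thaw, make that cut and pump into both ureters through 26-gauge needles at 3 ml/min. The organ should never balloon, so clear or enlarge the hole if it starts to. Follow 6 hours of 1% Triton X-100 with 1 hour of deionized water, 2 hours of 1% SDS and 24 hours of deionized water.

Confirm that nuclei are absent by DAPI and that collagen, glycosaminoglycans and thickness approach native values. The evidence is modest, and preserved composition does not guarantee preserved mechanics, so pull native strips alongside the new ones. Then fit each specimen using its own measured cross-section.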